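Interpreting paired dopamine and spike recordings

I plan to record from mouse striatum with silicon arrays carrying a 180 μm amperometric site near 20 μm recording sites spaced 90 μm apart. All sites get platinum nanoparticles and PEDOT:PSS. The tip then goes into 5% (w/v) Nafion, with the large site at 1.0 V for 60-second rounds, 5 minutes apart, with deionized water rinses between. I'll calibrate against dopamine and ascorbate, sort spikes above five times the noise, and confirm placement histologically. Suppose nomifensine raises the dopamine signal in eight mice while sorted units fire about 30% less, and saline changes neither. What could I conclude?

If this result were wrong despite good calibration, histology and saline controls, the fault would have to appear only when the drug is present. A fixed coating defect is a poor candidate. Dipping the tip can leave Nafion on the small sites even though only the large one is polarised, raising their impedance and hiding small units. However, that film is present before and after both injections. It could limit which neurons are sampled, but would hardly produce a nomifensine-specific fall in firing.

Spike detection is a better candidate. In awake mice, nomifensine increases movement, which could raise the noise or shift the probe. A threshold recalculated at five times the noise would then miss spikes, while saline would look normal. Losing 30% would require many spikes to sit near threshold, or appreciable drift across eight animals. That is unlikely for large, well-isolated units, and the existing recordings can reveal it through changes in noise, waveform or amplitude distributions.

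The remaining question is whether the current represents dopamine. Calibration against ascorbate does not test norepinephrine, whose uptake nomifensine also blocks, or oxidation of the drug itself. Striatal dopamine innervation greatly exceeds noradrenergic innervation, however, and nomifensine's aromatic amine is harder to oxidise than dopamine. Neither should dominate at a modest working potential, although adding nomifensine to the calibration is worthwhile if the site is held at a high potential.

The supported conclusion is that nomifensine raises extracellular striatal dopamine, as expected from uptake blockade, while reducing firing in the sampled nearby units by about 30%. The recordings do not establish that local dopamine causes the reduction, since the drug can also act through other circuits and behavioural state. That further claim would need an intervention such as local dopamine receptor blockade.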